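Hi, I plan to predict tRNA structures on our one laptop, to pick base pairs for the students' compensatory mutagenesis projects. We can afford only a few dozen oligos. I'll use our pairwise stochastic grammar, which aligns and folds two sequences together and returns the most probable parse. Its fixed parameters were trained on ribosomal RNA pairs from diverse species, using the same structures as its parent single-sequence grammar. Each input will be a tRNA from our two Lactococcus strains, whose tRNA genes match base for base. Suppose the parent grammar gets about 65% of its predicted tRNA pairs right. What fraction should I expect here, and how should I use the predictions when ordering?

A pairwise grammar gains its advantage from substitutions that preserve pairing, such as a G–C in one sequence becoming an A–U in the other. Your strains match base for base, so that evidence is absent. Alignment will be trivial, and tRNAs are short enough that the laptop should cope, but the second sequence adds no information.

It is tempting to conclude that you will simply recover the parent's 65%. However, the duplicate still affects the scores. Your grammar learned from diverged ribosomal RNAs, so it treats every identical column as a position that stayed conserved despite opportunities to change. Each candidate pair or unpaired base is therefore reweighted by how often its kind was conserved in training. In ribosomal RNA, many unpaired bases, especially adenosines, are highly conserved, while helices often change through compensatory substitutions. Perfect identity could thus make real stems look like loops. It could also favour false pairs, since conserving one pair may cost less than conserving two independent bases. The balance depends on your parameters, and sharing training structures with the parent does not cancel it. Because you take only the most probable parse, small biases summed along a helix can replace a whole arm.

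That matters with your budget. Each test needs two disrupting mutants and the restoring double mutant, so a few dozen oligos cover only a handful of pairs. Even at 65%, about a third of those projects would target a pair that does not exist. Fortunately, the tRNA cloverleaf is well established, and a tRNA-specific covariance model such as the one in tRNAscan-SE will assign it in seconds on your laptop.

I would expect no gain over 65% and a real risk of doing worse, although the facts given do not fix a number. Order from the tRNAscan-SE cloverleaves instead of the pairwise predictions, choosing Watson–Crick pairs inside stems and avoiding known synthetase identity elements, where even a correctly restored pair may fail to rescue function.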